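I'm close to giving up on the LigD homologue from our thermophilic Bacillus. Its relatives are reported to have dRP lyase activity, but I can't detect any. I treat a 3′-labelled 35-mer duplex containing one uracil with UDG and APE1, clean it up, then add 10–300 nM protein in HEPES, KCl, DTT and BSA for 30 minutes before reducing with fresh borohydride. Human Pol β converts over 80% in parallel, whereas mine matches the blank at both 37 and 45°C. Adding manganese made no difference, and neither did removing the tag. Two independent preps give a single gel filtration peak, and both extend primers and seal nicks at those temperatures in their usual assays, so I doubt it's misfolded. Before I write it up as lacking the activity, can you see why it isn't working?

Your reaction has no nucleotide, and that's my main suspect. UDG and APE1 leave the dRP beside a one-base gap, which suits Pol β, but your LigD may only remove it efficiently once that gap is filled. Manganese alone wouldn't reveal that.

Try 100 to 300 nM protein at 45°C, with a matched blank for each condition:

- Add 1 mM manganese and 50 to 100 µM of the dNTP templated opposite the lesion. Try the matching rNTP too, since LigD polymerases often prefer it.
- Repeat with your usual ligation cofactor and look for full-length product. Treat an unreduced portion with alkali, because true repair survives while directly sealed dRP breaks.
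- Bypass synthesis using an upstream oligo one base longer and a downstream oligo starting with 5′-phosphorylated deoxyuridine, treated with UDG after annealing. Activity here without nucleotide would show that it needs a nick.

Watch for full-length product even without ATP, as preadenylated enzyme can seal away your lyase band.

If those are flat, try short incubations at 55 to 60°C with a longer duplex, allowing for faster spontaneous dRP loss. Should that and borohydride trapping also fail while B. subtilis LigD works alongside, you can fairly report no detectable activity under these conditions.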